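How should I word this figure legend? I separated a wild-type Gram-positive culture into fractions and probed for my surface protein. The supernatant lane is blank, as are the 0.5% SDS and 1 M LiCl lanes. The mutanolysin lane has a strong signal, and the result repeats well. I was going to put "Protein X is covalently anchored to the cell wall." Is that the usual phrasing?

Use "Protein X is tightly associated with the cell wall," and add that this fits sortase anchoring without excluding strong non-covalent binding. Blank wash lanes tell you only that those reagents failed to dislodge it. Mutanolysin destroys the scaffold, so it also releases proteins that were never bonded to it. Even sortase-free cells can produce your figure. How often that happens is unclear, so test your own protein.

Run all your fractions from the parent and from a mutant that cannot anchor it, matching loads by optical density times culture volume. Either alter the sorting motif or remove all sortases, since a pilus sortase may remain active when only the housekeeping enzyme is gone. Include a target knockout for antibody specificity and a known extractable protein to verify the washes.

Any clear redistribution towards supernatant or washes supports anchoring that depends on the motif or sortase. It need not be complete. If the strains look alike, examine SDS-boiled purified walls or look for the linkage by mass spectrometry. Only chemical analysis shows the bond itself.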